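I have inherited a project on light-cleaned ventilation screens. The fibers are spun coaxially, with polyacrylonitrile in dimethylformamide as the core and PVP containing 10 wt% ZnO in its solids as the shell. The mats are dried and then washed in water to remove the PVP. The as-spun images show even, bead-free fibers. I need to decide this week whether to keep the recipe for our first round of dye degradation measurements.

A sacrificial shell holds a fiber's shape whether or not the core has solidified, so what matters is the state of the core when the shell dissolves. With liquid silicone, which has to crosslink, ZnO in the shell can leave a nearly airtight film after washing. That is when I would cure and wash first and graft the particles under UV afterwards.

My core is polyacrylonitrile. It becomes solid as its solvent leaves, and water does not dissolve it. There is no curing reaction for the oxide to disturb and no liquid resin waiting to flow. I have no reason to add a separate grafting stage, so I'll keep the recipe and characterize it in the ordinary way.

I'll begin by dispersing the ZnO thoroughly in the shell solution and spinning at the existing settings. In the same session, I'll make several mats without oxide as controls. All of them will be dried completely, washed in water as before, and dried again.

Then I'll measure how much ZnO remains. Much of it could leave with the PVP, so I can't report the feed percentage as the final loading. I'll also record images and airflow for the finished screens, as I would for any ventilation material.

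For the dye work, I'll cut equal areas and soak them in equal volumes of the same solution in the dark until the absorbance steadies. That keeps adsorption from being counted as degradation. I'll then illuminate loaded and plain pieces under the same lamp, sample at fixed intervals, and plot the concentration relative to its value when the lamp came on. Replicates will come from separately spun mats.

If the loaded screens clear dye fast enough compared with the controls, the formulation can stay. I'll book the spinner and tell the group that the first round goes ahead as planned.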